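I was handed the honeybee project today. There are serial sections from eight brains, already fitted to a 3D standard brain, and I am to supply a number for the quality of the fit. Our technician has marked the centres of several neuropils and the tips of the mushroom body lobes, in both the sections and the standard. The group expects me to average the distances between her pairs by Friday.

Every one of those points was judged by eye, on rounded structures that look alike across neighbouring sections. My average could therefore say more about her choices than about the fit. Asking her to redo them would only show whether she agrees with herself.

I need sections whose correct placement I already know. I'll slice the standard at our tilt and spacing, jitter the slices, borrow warps from the real fits and change the contrast, keeping the true mapping G. The full pipeline, untouched, will give me T. I must also book her time, because she has to mark the unregistered slices blind and pick the sections herself.

For each standard landmark a, I'll have its true slice position s and her mark h. In 3D micrometres, |G(h) − a| scores her, |T(s) − G(s)| scores the software, and |T(h) − a| scores both together.

Friday's figure will show those three distributions next to each bee's combined error, without subtraction. If the bees match her score, we have probably reached her limit. I'll call the software's score optimistic, since real brains vary and tear.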